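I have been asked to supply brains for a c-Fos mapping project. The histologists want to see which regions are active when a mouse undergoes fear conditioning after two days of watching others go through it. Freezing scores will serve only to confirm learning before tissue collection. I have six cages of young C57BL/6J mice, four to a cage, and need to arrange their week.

The usual preparation is to house mice singly to quiet background c-Fos, but that could weaken the very learning I am mapping. These observers acquire fear less well when isolated from a day before watching. I will leave them with their established cagemates, including overnight between viewings, and separate them only for procedures and about 15 minutes before conditioning. Identically housed controls will account for background staining. The evidence is slim and concerns behavior, so I will first compare freezing in grouped and isolated pilot mice, each with and without observation.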